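When the thing being measured is steadily removed, a late sample understates it, however lasting its consequences may be.

Take bacteria that make the brown pigment pyomelanin. Its precursor is plentiful when colour first appears, then dwindles, probably because it oxidises, while the flask goes on darkening. An analyst who waits for deep brown can find no precursor at all. The persistence of one sign says little about another.

**Exercise**

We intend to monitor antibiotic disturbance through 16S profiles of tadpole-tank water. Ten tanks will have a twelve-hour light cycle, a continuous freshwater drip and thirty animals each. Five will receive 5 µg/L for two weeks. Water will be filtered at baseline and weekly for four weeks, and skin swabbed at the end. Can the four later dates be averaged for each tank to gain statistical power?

**Solution**

Averaging assumes a steady effect, yet these dates span both exposure and its aftermath in a medium that is being replaced. The water's shift may behave like the precursor, with the drip removing it, while a skin change lingers like the colour. The average could then dilute one informative date with three weak ones, costing power and hiding a real disturbance.

In carp tanks, on modest evidence, low doses can take two weeks to shift the water clearly, and the shift can fade within a week of washout despite altered skin. So the best sample need not be the earliest, as it nearly is for the pigment. For tadpoles these timings need checking. Analyse the dates separately, with day 14 as the primary comparison. Calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA against same-day controls, permuting tanks. Fading should appear as a shrinking excess of treated-to-control over control-to-control distance. Label water disturbed only on dates when that excess is present.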